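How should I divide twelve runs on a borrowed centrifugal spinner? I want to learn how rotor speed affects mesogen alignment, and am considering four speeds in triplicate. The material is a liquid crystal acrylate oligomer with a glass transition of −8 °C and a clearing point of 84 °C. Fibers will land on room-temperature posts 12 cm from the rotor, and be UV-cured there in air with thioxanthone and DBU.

Best answer: Before counting replicates, notice that one step creates your alignment and a later one locks it in. You measure only what survives the gap. If locking is slow, every treatment can decay to much the same level, and repetition won't recover the differences.

Here the rotor orients the mesogens, and crosslinking on the posts has to catch them. A sluggish cure could give you a reproducibly flat curve, and the false conclusion that speed is irrelevant.

Heat accelerates both curing and relaxation, so its net effect has to be found by experiment. In electrospinning of these oligomers, a collector near 50 °C can improve alignment as well as fiber definition, probably by bringing gelation forward. For your spinner, that is only a reason to check.

Spend four runs at one middle speed, two unheated and two with the posts near 50 °C, measured with the rotor turning. Wash the fibers in dichloromethane and compare them by electron and polarized microscopy. Then run your four speeds in duplicate at whichever temperature better preserves shape and birefringence.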